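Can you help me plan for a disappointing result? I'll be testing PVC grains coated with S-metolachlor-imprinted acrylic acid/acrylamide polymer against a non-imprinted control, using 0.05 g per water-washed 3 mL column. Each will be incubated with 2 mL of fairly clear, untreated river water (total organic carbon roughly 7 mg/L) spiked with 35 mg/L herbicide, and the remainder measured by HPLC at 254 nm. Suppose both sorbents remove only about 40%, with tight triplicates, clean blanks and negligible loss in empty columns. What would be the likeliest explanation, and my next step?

I'll work backwards from the amounts. Each column receives 70 µg of herbicide and retains 28 µg, which is 0.56 mg/g, or about 2 µmol/g. The controls show that the sorbent really takes it up, but they cannot tell me whether working imprints were somehow concealed.

Could river organic matter have blocked them? There is only about 14 µg of native organic carbon per column, against roughly 44 µg of herbicide carbon. Much of that material is too large or hydrophilic to compete well for a metolachlor cavity, and it would have to disable nearly all the sites in a single small exposure. I think that unlikely.

Could the spike have swamped a few good sites? That is more credible for a thin coating. Still, an extra ten percentage points of removal needs only 7 µg of selective binding, about 0.5 µmol/g. Tight, matching results would therefore mean that accessible selective capacity is very small, even if some appears at trace concentrations.

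I also wonder about leftover template, since water alone extracts metolachlor poorly from tight sites. If the water wash merely follows a proper solvent extraction, this is minor. Clean blanks from the imprinted sorbent would also argue against a large residue, and a methanol and acetic acid wash analysed by HPLC would check it cheaply.

My likeliest explanation is that the coating has little effective imprinting in water, and the 40% is nonspecific, largely hydrophobic sorption to polymer and PVC. Water competes strongly for the hydrogen bonds on which acrylic acid and acrylamide depend. Next, I would run a short isotherm, roughly 0.5 to 35 mg/L, in clean water at the river's pH, using both solvent-extracted sorbents and bare PVC. If the imprinted and control curves still coincide, as I expect, I would reformulate the coating rather than pretreat the river water.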